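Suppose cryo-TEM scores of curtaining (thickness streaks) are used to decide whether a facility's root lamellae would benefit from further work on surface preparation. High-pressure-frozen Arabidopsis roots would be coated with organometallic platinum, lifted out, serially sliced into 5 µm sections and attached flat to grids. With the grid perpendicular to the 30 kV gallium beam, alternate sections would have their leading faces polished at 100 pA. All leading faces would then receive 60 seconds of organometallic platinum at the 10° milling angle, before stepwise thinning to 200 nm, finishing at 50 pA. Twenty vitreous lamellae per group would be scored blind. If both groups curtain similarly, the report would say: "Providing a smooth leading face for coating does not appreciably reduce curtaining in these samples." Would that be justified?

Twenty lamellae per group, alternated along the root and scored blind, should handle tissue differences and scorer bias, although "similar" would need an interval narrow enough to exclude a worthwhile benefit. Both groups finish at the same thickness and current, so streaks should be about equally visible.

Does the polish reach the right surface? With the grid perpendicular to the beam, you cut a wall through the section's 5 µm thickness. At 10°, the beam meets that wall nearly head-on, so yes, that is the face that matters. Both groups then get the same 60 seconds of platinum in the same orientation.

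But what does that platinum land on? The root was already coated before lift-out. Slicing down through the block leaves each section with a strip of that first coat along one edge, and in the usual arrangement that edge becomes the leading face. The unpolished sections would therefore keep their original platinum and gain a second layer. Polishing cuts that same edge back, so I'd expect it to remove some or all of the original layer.

The new coat then lands on whatever wall the polish leaves, so your sentence depends on that wall really being smooth. A milled wall tends to inherit the irregularities of the surface the beam enters. With the grid perpendicular, that is the section's broad top, which slicing exposed after the first coat and which gets no platinum before polishing. Ridges or frost on that bare surface could cast grooves down the leading face, and the later coat could follow them. Both groups might then curtain alike because both were rough.

Geometry raises that possibility, but can't tell me whether 100 pA is gentle enough to avoid it. That has had to be tested by experiment, which suggests that even low-current polishing of uncapped sections can fail to suppress curtaining. Results vary between labs, and both the explanation and the remedy remain uncertain.

So no, the sentence wouldn't be justified. Similar scores would show only that this unprotected polish brought no detectable benefit. I'd cap the tops in both groups with about 20 seconds of organometallic platinum after attachment, polish alternate faces through that cap, and then apply the 60-second front coat. Just before that last coat, I'd check by low-dose SEM that the polished faces really are smoother.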